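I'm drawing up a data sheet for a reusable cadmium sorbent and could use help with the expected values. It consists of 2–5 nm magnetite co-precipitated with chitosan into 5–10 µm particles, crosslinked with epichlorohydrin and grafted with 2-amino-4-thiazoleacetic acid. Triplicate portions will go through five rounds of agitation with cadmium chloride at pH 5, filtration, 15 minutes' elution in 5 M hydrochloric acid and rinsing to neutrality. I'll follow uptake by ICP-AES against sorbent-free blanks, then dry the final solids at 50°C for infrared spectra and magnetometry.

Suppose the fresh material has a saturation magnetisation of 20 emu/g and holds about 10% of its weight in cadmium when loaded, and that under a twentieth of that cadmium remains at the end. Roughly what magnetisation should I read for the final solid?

The magnetisation comes almost entirely from the magnetite, which dissolves in strong hydrochloric acid. Protons attack the oxide, and chloride speeds the process by complexing iron. At 2–5 nm, the crystals have an enormous surface area and should dissolve within minutes or so in 5 M acid. Crosslinking keeps the chitosan from dissolving, but it remains a swollen, permeable gel, and acid crosses a 5–10 µm particle in seconds. Your five elutions add up to 75 minutes of exposure.

You should therefore expect close to zero, probably below about 1 emu/g as a rough estimate, with most of the loss in the first cycle. Correcting only for residual cadmium, which is under 0.5% by weight, would predict about 19.9 emu/g, but that assumes the magnetite survives.

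The loss could go unnoticed until the end. You recover the particles by filtration, and the amine and grafted groups can keep binding cadmium after the oxide has gone, so uptake may still look respectable. Look for a yellow first eluate, a paler and lighter solid, and loss of the Fe–O band near 580 cm⁻¹. Adding iron to the ICP-AES analysis of the eluates will quantify it.

For a magnetically reusable product, try a milder eluent such as dilute, near-neutral EDTA, and measure iron loss and magnetisation after cycling before putting a retained value on the sheet.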